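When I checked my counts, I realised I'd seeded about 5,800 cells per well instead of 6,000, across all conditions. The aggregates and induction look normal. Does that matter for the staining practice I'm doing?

No, that doesn't matter. You're only about 3% under, which is well within normal counting error and changes aggregate diameter by roughly 1%. Every condition got the same number and the aggregates look normal, so record 5,800 in your notes and stain as planned, with no changes to fixation times or antibody dilutions.

For practice, it's more useful to set aside an aggregate or section as a secondary-only control, so you can learn what background looks like. When moving aggregates, use a wide-bore tip rinsed in BSA, since they stick to plastic and are easily lost during washes.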